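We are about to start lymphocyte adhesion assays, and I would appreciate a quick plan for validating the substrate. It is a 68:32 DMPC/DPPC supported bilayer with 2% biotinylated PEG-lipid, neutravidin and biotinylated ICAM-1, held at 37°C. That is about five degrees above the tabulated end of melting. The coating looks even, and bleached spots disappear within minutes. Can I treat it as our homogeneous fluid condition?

Not yet, because neutravidin itself can apparently trigger submicroscopic gel domains this close to melting. Tabulated temperatures ignore that, and spots still refill through the surrounding fluid.

Book an atomic force microscope and compare 3 µm scans of one sample at 37°C, first bare and then after an hour with your normal protein loading. Alongside, measure diffusion against identically coated pure DMPC at 37°C. Fresh domains and consistently slower movement would argue against homogeneity. Gel identity remains tentative, so check for reversible melting. If domains appear, raise the DMPC content until diffusion is comfortably on its plateau, and rescan.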